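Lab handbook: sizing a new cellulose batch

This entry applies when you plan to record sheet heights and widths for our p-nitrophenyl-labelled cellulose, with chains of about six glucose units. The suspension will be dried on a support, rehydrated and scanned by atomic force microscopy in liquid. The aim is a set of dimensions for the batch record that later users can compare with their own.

Dried and rehydrated, this material shows features roughly 4 nm high on both graphite and mica, so height cannot certify an image.

1. Deposit on freshly cleaved mica, because it gives measurable sheets. Graphite gives round, poorly tracked features whose origin is undetermined.
2. Rescan each field, because widths depend on repeatable outlines. If edges shift, try less force first.
3. Take several profiles per isolated sheet, since one line can be unrepresentative.
4. Because deposited sheets need not represent the whole suspension, record the dimensions as those of mica-bound, dried and rehydrated sheets.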